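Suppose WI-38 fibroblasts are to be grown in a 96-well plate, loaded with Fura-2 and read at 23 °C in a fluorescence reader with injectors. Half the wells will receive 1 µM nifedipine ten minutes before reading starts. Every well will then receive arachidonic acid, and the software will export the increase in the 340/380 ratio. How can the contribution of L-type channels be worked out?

Begin with what the software subtracts. Let B be the resting ratio, D the shift caused by the drug, and P the peak after agonist. Then:

Control response = P(control) − B

Treated response = P(treated) − (B + D)

Apparent block = P(control) − P(treated) + D

Even identical peaks therefore look like inhibition if D is positive. Comparing raw peaks is no cure, since a drug-induced rise could conceal real block. In WI-38 cells imaged with Fura-2 at 23 °C, 1 µM nifedipine does raise the signal. Expect that in a reader too, and measure D directly.

1. Read two minutes of drug-free baseline.
2. Inject fresh, light-protected nifedipine or matched vehicle into sister wells. Follow them for the full exposure, using the assay's illumination, then add agonist to confirm responsiveness.
3. If vehicle raises the ratio, correct the solvent or injection. If only nifedipine does, abandon it for this assay.
4. Look for voltage-operated entry. A reasonable first attempt, unvalidated in these cells, is about 50 mM KCl replacing equimolar NaCl. Silence at 20 mM would not exclude channels.
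5. If entry appears, test a structurally unrelated L-type blocker alone, then against potassium and agonist. Nifedipine qualifies only if D is zero and it blocks the potassium response.
6. If none appears, use Ca²⁺ removal and add-back, with 20 µM RN-1734 for TRPV4 and 20 µM BTP-2 for store-operated entry.

What produces D is unsettled. Nifedipine might stimulate another pathway, such as the calcium-sensing receptor, or ultraviolet excitation might convert it into something that raises Ca²⁺ or distorts the ratio. Measuring D cannot separate these possibilities, but the algebra and the steps hold for both. Assign a role to L-type channels only when a blocker with no signal of its own reduces both the potassium and agonist responses.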